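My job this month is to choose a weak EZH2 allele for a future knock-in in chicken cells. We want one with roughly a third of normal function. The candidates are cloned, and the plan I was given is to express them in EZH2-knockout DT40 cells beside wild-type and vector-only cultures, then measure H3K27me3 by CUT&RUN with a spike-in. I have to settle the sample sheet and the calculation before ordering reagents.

Weak alleles are where the choice of floor matters most. These cells still have EZH1, which may accumulate without EZH2 and recede once any assembling EZH2 comes back, working or not. The vector-only culture could then have extra methylation that the candidates lack.

If that culture lies a fraction f above the proper floor, true activity a reads as (a − f)/(1 − f). Supposing f were 0.2, my ideal candidate would read about 17%, and I would pass it over.

I'm therefore adding a catalytically dead rescue to define 0%, with an active-site substitution clear of the binding surfaces. I'll sort all cultures for similar, near-native expression and verify protein levels and PRC2 assembly, including for the dead construct. For each replicate, I'll sum normalized signal over one fixed region set and take 100 × (candidate − dead)/(wild type − dead). Unstable or unassembled candidates get flagged and compared with vector alone.

I can't assume that this compensation carries over to birds, since support for it is slim even in human cells. An EZH1 blot and the vector-only score will tell me. If the floors agree, I can use either.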